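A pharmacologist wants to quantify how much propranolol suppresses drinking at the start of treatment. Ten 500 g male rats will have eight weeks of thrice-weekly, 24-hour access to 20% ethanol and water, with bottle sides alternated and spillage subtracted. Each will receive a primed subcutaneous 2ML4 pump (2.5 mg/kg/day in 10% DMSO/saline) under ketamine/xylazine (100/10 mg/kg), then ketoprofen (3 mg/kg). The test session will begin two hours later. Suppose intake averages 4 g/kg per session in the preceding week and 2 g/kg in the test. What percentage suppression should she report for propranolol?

Let's write down the two things being compared. At baseline we have undisturbed rats drinking 4 g/kg. At test we have rats drinking 2 g/kg that are receiving propranolol, but were also anaesthetised two hours earlier and now have a wound, a sizeable pump, ketoprofen and solvent on board. Using each rat as its own control cancels stable individual differences, while alternating sides and subtracting spillage handle bottle errors. None of that cancels something present only on test day.

Could the procedure account for a drop of 2 g/kg? Ketamine/xylazine at this dose gives roughly an hour or two of anaesthesia, followed by hours of grogginess, and food and fluid intake are often depressed into the next day. Rats on intermittent access normally drink a substantial share soon after the bottle appears, just when these animals will barely be moving. Ketamine can also reduce ethanol drinking beyond its sedative period. Ketoprofen eases pain but reverses none of this, so the procedure could plausibly explain much or all of the fall.

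The solvent is a much smaller concern. At about 60 microlitres of solution a day, we deliver only about 6 microlitres of DMSO. Priming means the pump is running, but even so, only about 2.5 mg/kg of propranolol arrives across the whole session, so we can't assume the drug dominates.

She therefore can't report any percentage for propranolol from this design. She can say intake fell 50% after implantation, with the drug's share unknown and possibly zero. To measure it, we'd add intake-matched rats given vehicle pumps with identical surgery and timing, and compare the groups' baseline-adjusted intakes. Brief isoflurane anaesthesia would lessen the disruption. To capture treatment onset cleanly, we'd ideally let rats recover and regain stable drinking, then start delivery through a delay catheter or programmable pump, again against vehicle.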